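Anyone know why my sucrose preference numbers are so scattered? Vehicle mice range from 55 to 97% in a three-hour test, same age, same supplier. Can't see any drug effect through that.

My best bet is that the mice drink too little in three hours for the ratio to be stable. A mouse taking 0.3 mL of sucrose and almost no water scores in the high nineties, but 0.2 mL dripping from its water bottle drags that to about 60%. Plot preference against total intake, and put bottles on a few empty cages, handled exactly like the rest. If the low scorers are the low drinkers, or the blanks lose a good fraction of what the mice drink, you've found it. Test from lights off, use small tubes with ball-bearing sippers, weigh to 0.01 g, and fill them early so they reach room temperature.

Next comes side bias or unfamiliarity with the setup. Run two sessions with the positions swapped. Mice whose scores flip are following a side, while scores that climb suggest they are still learning. Give them 48 hours with both bottles in their individual test cages, then three or four short practice sessions, and average across both positions.

If you dose just before testing, the injection or vehicle could also be responsible. An unfamiliar intraperitoneal injection, even of saline, can lower preference by raising water intake while sucrose intake holds steady. Compare both volumes in the same mice with and without it. If dosing adds water or widens the spread, give vehicle before sessions on consecutive days up to the drug day, since spaced injections may not habituate them, and wait for water on injected days to return to its uninjected range. Leave 30 minutes before the bottles go on if the drug allows, and minimize any DMSO or ethanol.

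Mice that stay low on both sides despite drinking well may simply find the solution too weak, particularly in strains such as BALB/c or 129. Try 2% if you're using 1%.

For the next run, get two stable baselines, set exclusion rules before dosing (say, baseline preference below 65%), and balance groups on those scores. Analyze sucrose and water intake separately too, and use a crossover if the drug washes out. If it's still noisy, move to an overnight test for a long-acting drug or lickometers for a short-acting one.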